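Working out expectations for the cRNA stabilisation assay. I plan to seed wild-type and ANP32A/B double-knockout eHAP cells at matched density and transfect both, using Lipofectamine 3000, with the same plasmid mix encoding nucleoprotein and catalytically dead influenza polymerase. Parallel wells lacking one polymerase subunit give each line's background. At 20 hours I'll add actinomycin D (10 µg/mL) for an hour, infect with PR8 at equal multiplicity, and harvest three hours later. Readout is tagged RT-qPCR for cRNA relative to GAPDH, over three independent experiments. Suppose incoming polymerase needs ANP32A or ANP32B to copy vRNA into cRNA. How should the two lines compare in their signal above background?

Your assay separates making cRNA from protecting it. Actinomycin D blocks viral transcription, so no new viral protein is made, and the dead polymerase cannot synthesise RNA. Any cRNA must therefore come from the incoming polymerase, with the pre-expressed polymerase and nucleoprotein saving it from degradation. If synthesis needs ANP32A or ANP32B, the knockout has almost nothing to protect.

One concern is that the knockout might transfect less well and make less stabilising protein. A modest difference, say roughly twofold, could reduce the signal, but erasing it would take a near failure of transfection or expression. That is unlikely in matched derivatives of one line, particularly as plasmid expression uses host Pol II and does not require viral polymerase activity. A blot for nucleoprotein and a polymerase subunit in parallel wells would confirm this.

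Residual viral mRNA or mispriming could also hide a difference, but actinomycin D and tagged priming keep these low, and your missing-subunit wells measure what remains in each line.

You should expect a clear cRNA signal above background in wild-type cells and little or none in the double knockout, which should sit close to its own missing-subunit control. The size of the gap will depend mainly on your wild-type assay window. That result would fit your hypothesis, although it would not by itself distinguish failed synthesis from failed encapsidation of nascent cRNA, since the assay needs both.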